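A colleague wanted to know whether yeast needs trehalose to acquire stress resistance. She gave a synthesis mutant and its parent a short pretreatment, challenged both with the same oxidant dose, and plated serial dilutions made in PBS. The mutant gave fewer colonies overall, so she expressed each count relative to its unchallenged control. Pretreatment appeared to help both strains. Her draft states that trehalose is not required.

On review, that statement is premature, because the counting procedure may kill the mutant. PBS can cost trehalose-deficient cells their viability within 20 minutes, probably by hypoosmotic shock. The low control counts could be a symptom.

Her normalization leaves true survival multiplied by a ratio: the fraction of challenged cells that withstand dilution, divided by the fraction of unchallenged cells that do. If pretreatment shifts this ratio, even a harmful pretreatment can look protective. More replicates would simply reproduce the bias.

She should split every strain and treatment among PBS, growth medium and 1 M sorbitol, wait as long as her slowest plating takes, and calculate recovery relative to medium. If sorbitol performs well, she should rerun both strains with it in every quench, wash and dilution. The rerun also needs marker-matched prototrophs and a lower oxidant dose for the mutant, held constant with and without pretreatment.

No general factor exists for repairing her old counts. If the answer changes after all these adjustments, she cannot credit the diluent alone without varying it separately.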